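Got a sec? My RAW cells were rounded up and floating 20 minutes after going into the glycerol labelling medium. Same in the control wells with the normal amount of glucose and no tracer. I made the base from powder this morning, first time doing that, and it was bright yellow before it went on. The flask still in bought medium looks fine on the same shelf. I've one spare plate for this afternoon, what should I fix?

Fix the pH of your base. Bright yellow means acidic, and my bet is missing sodium bicarbonate, which most powders leave out.

Remake it with the amount on the label, usually 3.7 g/L for DMEM or 2.0 g/L for RPMI. Check the powder weight and final volume too, since wrong osmolality also lifts cells. Adjust to pH 7.1 to 7.2, filter sterilise and add your usual supplements. Give it an hour in a dish in the CO2 incubator, after which it should be red, around pH 7.4.

Try one well for 30 to 60 minutes beside one changed into bought medium. If they stay attached, use the rest. If only yours lifts them, save the plate and check osmolality (roughly 280 to 350 mOsm/kg).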